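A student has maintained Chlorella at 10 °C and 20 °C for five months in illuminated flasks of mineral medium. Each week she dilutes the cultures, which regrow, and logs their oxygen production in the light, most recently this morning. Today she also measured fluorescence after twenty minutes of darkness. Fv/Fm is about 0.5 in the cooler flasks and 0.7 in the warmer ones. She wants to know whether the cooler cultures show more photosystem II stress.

The usual approach compares Fv/Fm directly, and its weakness is that the ratio never tests sustained electron flow. The derivation shows why.

Let f, h and p be the rate constants for fluorescence, heat loss and photochemistry, and let S scale the signal. With reaction centres open, Fo = Sf/(f + h + p). A saturating pulse closes them, giving Fm = Sf/(f + h). Therefore Fv/Fm = (Fm − Fo)/Fm = p/(f + h + p).

The amount of fluorescing material cancels, and no term describes downstream transport. Algae left for months without growing can consequently read about 0.5 with no measurable transport. Such material needs a rapid light curve before being called active.

These cultures, however, regrow weekly and produced oxygen this morning. Oxygen production requires electron flow through photosystem II, so that concern does not apply and no extra curve is needed.

She should calculate the ratio for each flask and compare temperatures as usual, with flasks as replicates. A consistently lower value indicates reduced maximum efficiency, consistent with cold stress.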